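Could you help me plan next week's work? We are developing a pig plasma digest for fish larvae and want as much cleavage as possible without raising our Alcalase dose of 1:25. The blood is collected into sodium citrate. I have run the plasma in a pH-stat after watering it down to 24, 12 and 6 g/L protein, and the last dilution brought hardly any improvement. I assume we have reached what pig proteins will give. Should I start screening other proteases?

First test whether the plasma's small solutes are holding you back. In citrated bovine plasma, they can take away around a third of measured hydrolysis even where further dilution has stopped helping. I cannot promise the same for pigs, so check directly.

1. Save an untreated portion. Dialyse the rest through a roughly 14 kDa membrane against cold distilled water, with changes until the bath holds near 1 µS/cm.
2. Determine protein afresh, as the volume will change, and dose water and enzyme from that result.
3. Digest each portion at 6 and 24 g/L.
4. Compute percentage hydrolysis as 100 × base volume (mL) × normality / (protein mass (g) × α × h). Use the peptide bond content h for porcine plasma and the amino group dissociation α for your pH and temperature. Cross-check with a free amino group assay.

If the dialysed portion goes further, your plateau was not the proteins' limit, and desalting may spare you a new enzyme. If production cannot include desalting, screen proteases on untreated plasma.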